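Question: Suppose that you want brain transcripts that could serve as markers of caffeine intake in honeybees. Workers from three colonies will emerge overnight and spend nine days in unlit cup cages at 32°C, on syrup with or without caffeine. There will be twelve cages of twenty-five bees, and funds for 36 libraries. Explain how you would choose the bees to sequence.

Model answer: The design fixes how long the animals have lived, but leaves free how far they have matured. An unrecorded difference with large effects obscures a smaller signal when evenly distributed, and impersonates one when unevenly distributed. Here, a surplus of advanced workers in the caffeine sample would yield "intake markers" that really report maturation.

By day 8, caged workers of identical age comprise nurse-like and forager-like bees, even without light. Hundreds of brain genes distinguish them, so selection should follow classification.

I would randomly collect about ten bees per cage, plus nurses and returning pollen foragers from the source hives. After weighing bodies and guts and scoring hypopharyngeal glands blind, I would store brains and unwashed abdomens at −80°C. Each abdomen would be extracted in hexane for ten minutes, and the extract concentrated to about 100 µL for GC–MS. I would cluster relative hydrocarbon abundances, name the clusters from the reference bees, and confirm that forager-like bees have lower weights and gland scores.

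The selection rule would be fixed beforehand. If caffeine changes the proportions of the states, I would choose randomly and report analyses with and without state. Otherwise, I would take eighteen brains per treatment with matching proportions, using only the commoner state if the other is scarce.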